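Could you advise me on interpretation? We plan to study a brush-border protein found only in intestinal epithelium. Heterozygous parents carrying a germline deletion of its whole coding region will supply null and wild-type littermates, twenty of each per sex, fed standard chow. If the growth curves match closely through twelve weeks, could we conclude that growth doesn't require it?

Most people would ask about maternal effects, but your groups share mothers. My own question about any negative knockout is whether some cells were missed and kept the tissue working. Coverage is easily overestimated, as when cultured cells express one of several premixed plasmids without expressing them all.

Villin-Cre lines show the risk. Lsd1 mice can look healthy with the patchy Robine driver, probably through compensation, yet grow poorly and develop diarrhea with the fully deleting JAX 021504. Experience elsewhere is mixed, so Cre users should check coverage first.

That problem requires cells with a working allele. Your nulls inherit two deleted copies, so they have none. Compare the curves as usual, and if they match, conclude that the protein is dispensable for growth on that diet over that period.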